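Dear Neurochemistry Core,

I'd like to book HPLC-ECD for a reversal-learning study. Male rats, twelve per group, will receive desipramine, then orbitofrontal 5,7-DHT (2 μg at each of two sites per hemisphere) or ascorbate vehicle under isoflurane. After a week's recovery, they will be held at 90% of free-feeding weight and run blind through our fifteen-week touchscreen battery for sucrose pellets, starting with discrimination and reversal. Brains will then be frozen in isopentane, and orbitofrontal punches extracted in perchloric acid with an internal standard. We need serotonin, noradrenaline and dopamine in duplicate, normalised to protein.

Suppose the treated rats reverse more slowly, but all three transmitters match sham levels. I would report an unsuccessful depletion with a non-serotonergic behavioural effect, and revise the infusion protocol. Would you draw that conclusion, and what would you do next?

I would start by asking what could make serotonin look normal in these punches. Oxidised toxin or a misplaced infusion is possible, although ascorbate limits oxidation and two sites per hemisphere make a complete miss less likely. An assay artefact seems unlikely with frozen tissue, acid extraction and an internal standard. Noradrenergic damage could affect reversal, but desipramine guards against it.

The timing troubles me more. Verifying a lesion after behaviour assumes that the damage persists until the brain is collected, which is reasonable when cell bodies have been killed. A small cortical dose of 5,7-DHT mainly destroys local axons and terminals, leaving the raphe neurons largely alive. Serotonergic axons are unusually capable of sprouting and regrowing, so tissue serotonin can recover over weeks to months.

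Your rats begin discrimination and reversal soon after surgery, but their brains are collected about sixteen weeks after it. They could be substantially depleted while reversing and back at sham levels by the end. I cannot be sure that recovery would be complete, but a failed lesion and a recovered lesion could give identical chromatograms. Slower reversal fits an early serotonin loss, though it cannot prove one, since nonspecific toxin damage might also impair performance. Normal noradrenaline and dopamine would not separate these explanations.

I would therefore not report an unsuccessful depletion or a non-serotonergic effect, and I am confident that doing so risks discarding a working protocol. My one change would be to add a small satellite cohort of toxin and vehicle rats, with identical surgery and food restriction, killed when the main cohort reaches reversal and assayed in the same way. Clear depletion then would support a transient lesion, whereas normal serotonin then would justify revising the infusion. Until you have that result, I would report that reversal was slower, that transmitter levels matched shams at sixteen weeks, and that serotonin status during reversal is unknown.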